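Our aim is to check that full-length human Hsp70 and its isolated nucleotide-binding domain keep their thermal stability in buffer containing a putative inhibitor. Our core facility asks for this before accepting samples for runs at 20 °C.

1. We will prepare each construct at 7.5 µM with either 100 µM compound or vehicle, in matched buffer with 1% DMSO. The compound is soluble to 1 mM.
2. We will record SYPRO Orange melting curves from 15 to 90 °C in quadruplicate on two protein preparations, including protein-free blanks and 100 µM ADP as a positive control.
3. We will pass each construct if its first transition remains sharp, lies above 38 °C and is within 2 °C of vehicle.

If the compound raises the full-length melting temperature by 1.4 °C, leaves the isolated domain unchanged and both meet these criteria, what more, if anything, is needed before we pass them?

A first transition above 38 °C puts each construct more than 18 °C above the temperature of the facility's runs. For a sharp, cooperative transition, I would expect very little unfolded protein that far below the midpoint. The 1.4 °C change is inside the agreed window and in the stabilising direction, so it takes nothing from that margin.

I wonder first whether the compound could look harmless simply because too little is present. At 100 µM against 7.5 µM protein, it is in roughly thirteenfold excess, so binding at one site would barely deplete it. It is also tenfold below its solubility limit, which makes precipitation unlikely. The DMSO is matched, so solvent cannot explain a difference from vehicle.

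Could the curves themselves mislead me? Fluorescence from the compound, or from its interaction with SYPRO Orange, would appear in the protein-free blanks, and severe quenching would not leave a sharp, readable transition. ADP shows whether the assay can register a ligand-induced shift in each construct. Replicate melting temperatures usually agree within a few tenths of a degree, so quadruplicates on two preparations should readily expose a loss of stability large enough to threaten a run at 20 °C. Full-length Hsp70 can melt in several steps, but judging the first keeps a sturdier domain from hiding a fragile one.

That leaves the difference between the constructs. The compound might bind the substrate-binding domain, affect contacts between domains or have a weak nonspecific effect. I cannot choose among these from the melts, and I would not treat the shift as evidence for a particular binding site. However, each explanation leaves both proteins folded at the working temperature, so resolving them would not change the decision the facility needs.

I am confident that nothing more is needed. I would pass both constructs and send them on.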